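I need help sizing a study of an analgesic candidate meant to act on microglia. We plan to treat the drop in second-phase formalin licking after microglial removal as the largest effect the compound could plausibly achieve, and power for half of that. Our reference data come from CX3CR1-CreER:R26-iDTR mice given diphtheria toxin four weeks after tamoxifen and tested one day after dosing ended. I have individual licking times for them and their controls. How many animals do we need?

Replace the reference estimate before calculating anything. Four weeks off tamoxifen does not shield macrophages in the dorsal root ganglia from the toxin, so your mice probably lacked these pain-promoting cells as well. The drop may exaggerate what microglia contribute, and there is no measured correction factor.

Run a fresh reference cohort with toxin-treated controls, giving formalin on day 3 after the last dose. This lets ganglion macrophages repopulate while most spinal microglia are still gone. Because that timing is not widely confirmed, first check cell counts before toxin and on days 2, 3 and 4.

From the behavioural animals themselves, stain cord and ganglia for Iba1 and paw skin for F4/80. Accept the estimate if depletion is confined to the cord among these tissues. A preserved first phase is no substitute for this check.

Then use roughly n = 16 × (SD/d)² per group for 80% power at two-sided 5% significance, where d is half the new drop. Since d is squared, even a modestly inflated reference would leave your drug study underpowered.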